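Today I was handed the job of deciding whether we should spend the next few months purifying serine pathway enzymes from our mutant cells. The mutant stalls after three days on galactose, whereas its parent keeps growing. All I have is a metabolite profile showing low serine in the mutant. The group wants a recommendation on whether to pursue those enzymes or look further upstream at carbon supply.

To choose, I need to see whether labeled 3-phosphoglycerate (3-PG) gets turned into serine. My first thought is ¹³C-glutamine, but it would hardly label 3-PG, and faint serine labeling would then tell me little. Galactose is slow to get into glycolysis too.

Glucose feels wrong because these cells are healthy on it. But I only need minutes, and a state that took days to develop can last that long.

So I will grow both lines on galactose for 72 hours, seeding extra mutant cells to even out the harvest. After piloting for the smallest effective dose, I will pipette concentrated [U-¹³C₆]glucose into their old medium and quench triplicates at 10 and 30 minutes. For each metabolite, I will correct for natural abundance and take M+3 over M+0 through M+3 combined.

If 3-PG labels well in both lines but phosphoserine and serine lag in the mutant, I will recommend the enzyme work. This approach is lightly tested, so I also want unpulsed pools showing 3-PG buildup. Equal labeling would not clear the enzymes, because glucose might reverse the defect within minutes.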